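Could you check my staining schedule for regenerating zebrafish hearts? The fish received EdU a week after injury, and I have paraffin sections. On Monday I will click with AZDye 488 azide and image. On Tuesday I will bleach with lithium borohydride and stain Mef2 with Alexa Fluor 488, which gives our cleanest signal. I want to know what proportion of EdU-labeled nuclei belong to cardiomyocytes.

Swap the two days. Borohydride removes Alexa Fluor 488 antibody fluorescence, but clicked AZDye 488 can stay bright through repeated treatments. On your schedule, labeled fibroblasts and endocardial cells could all pass as Mef2-positive muscle.

1. Stain Mef2 first, and image it with DyeCycle Violet.
2. Apply 1 mg/mL lithium borohydride for 15 minutes. This will not noticeably weaken the subsequent click.
3. Reimage at your intended EdU settings to confirm that Mef2 has disappeared.
4. Click for 30 minutes in PBS with 0.2 µM AZDye 488 picolyl azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid.
5. Image, align on the surviving violet stain, and divide double-positive nuclei by all EdU-positive nuclei.

Any antibody added afterward needs a different, well-separated color.

The evidence for persistence is qualitative and comes from mouse paraffin tissue. To see how fish heart behaves, click a spare section and photograph it before and after bleaching at identical settings. The reversed schedule works whichever way that turns out.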